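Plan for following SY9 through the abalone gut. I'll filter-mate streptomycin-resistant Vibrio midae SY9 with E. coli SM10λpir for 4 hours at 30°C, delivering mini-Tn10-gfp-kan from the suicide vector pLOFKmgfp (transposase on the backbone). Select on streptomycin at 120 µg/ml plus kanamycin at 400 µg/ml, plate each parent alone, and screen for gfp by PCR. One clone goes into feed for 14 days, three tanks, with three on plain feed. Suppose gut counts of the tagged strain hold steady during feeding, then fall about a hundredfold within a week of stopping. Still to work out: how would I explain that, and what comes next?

Selective counts measure culturable, doubly resistant cells, whether attached to the gut or simply passing through with food. Resistant native bacteria could add colonies, but plain-fed tanks would reveal them and gfp PCR would distinguish them.

Tag loss could mimic clearance, but about 99% of cells would have to lose it within a week. That is implausible for a chromosomal mini-transposon whose transposase disappears with the suicide vector. The same arrangement makes multiple insertions uncommon. A single insertion could impair fitness, but most do not, and comparing growth with the parent would expose a gross defect.

If SY9 never established itself, daily intake would balance removal during feeding, and counts would fall once feeding stopped. That matches the supposed result. A hundredfold fall in seven days corresponds to an average half-life of about one day, which allows for brief retention or some re-ingestion from the tank.

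The best explanation is therefore transient residence maintained by feeding, without stable colonisation at the fed level. Next, sample more closely and for longer after withdrawal, in clean tanks with faeces removed, counting rinsed gut wall separately from contents. This will show whether a small attached population persists and how often dosing is needed.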